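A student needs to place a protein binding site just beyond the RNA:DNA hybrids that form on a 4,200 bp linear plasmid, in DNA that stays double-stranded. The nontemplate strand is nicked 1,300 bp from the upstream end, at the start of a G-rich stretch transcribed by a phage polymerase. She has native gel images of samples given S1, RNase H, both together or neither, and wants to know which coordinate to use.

The coordinate depends on where the hybrids end, which follows from what each enzyme encounters.

Take a molecule of length L with a nick at n and a hybrid extending h further. S1 alone attacks the displaced strand, but RNA shields the template, so the molecule mostly holds together.

One might expect RNase H to restore the duplex, making the double digest a blank. However, the displaced strand has a free end and often pairs with itself, apparently as hairpins. Removing the RNA then exposes the template from n to n + h. S1 destroys that interval, leaving two pieces:

Upstream length = n

Downstream length D = L − n − h

The fixed nick gives a sharp band, while variable h gives a smear. Hybrids therefore end near L − D. For h of 100–200, expect a 1,300 bp band and a smear around 2,700–2,800 bp.

She should place the site beyond 4,200 minus the smallest D, with a generous margin. This interpretation has been tested on little sequence variety, so she should verify that strong products require nicking, transcription and both enzymes.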